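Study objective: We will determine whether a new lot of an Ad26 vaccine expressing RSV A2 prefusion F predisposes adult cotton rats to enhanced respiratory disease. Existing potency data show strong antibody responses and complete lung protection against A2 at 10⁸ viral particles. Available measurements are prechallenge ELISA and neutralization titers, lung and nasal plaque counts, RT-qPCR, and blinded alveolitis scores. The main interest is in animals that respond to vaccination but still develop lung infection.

Most investigators would first reduce the vaccine dose and increase the A2 challenge to 10⁶ pfu. However, nearly all seroconverters remain protected, and background alveolitis tends to rise. We will instead combine a heterologous challenge with doses at the threshold of seroconversion. Both are required, because cross-protection almost abolishes breakthrough from 10⁶ particles upward.

1. Animals will receive 10⁵ pfu of RSV B Wash 18537 on day 49 after vaccination. Lungs will be collected on day 54.

2. Most will be vaccinated with 2×10⁵ to 6×10⁵ particles, favoring the low end. Because this window has a narrow evidence base, we will first pilot the lot in two- to threefold steps, targeting about 75% seroconversion.

3. Group size will equal the number of seropositive, infected animals needed divided by their fraction in the pilot. A target of 16 at a fraction of 0.4 would require 40, plus reserves.

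4. We will retain a 10⁸-particle group, since protein vaccines can enhance pathology without culturable lung virus.

5. Either binding or neutralizing antibody before challenge will count as seropositivity. Animals will be classified as seronegative and infected, seropositive and infected, or seropositive and protected.

6. The experiment will be valid only if formalin-inactivated vaccine produces significantly more alveolitis than both mock vaccination and prior infection.

7. Each subgroup will be compared with all three controls. Infected responders can lie slightly above the negative controls yet far below the positive control, a difference that pooling could obscure.

8. If an A2 arm is required, we will add lung NS1 RT-qPCR normalized to beta-actin. Positivity will mean exceeding the geometric mean of mock-challenged animals plus ten standard deviations. We will check agreement with nasal titers and report RNA separately, as it does not demonstrate infectious virus.

The report will state that favorable findings in adult rodents cannot rule out risk in infants.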